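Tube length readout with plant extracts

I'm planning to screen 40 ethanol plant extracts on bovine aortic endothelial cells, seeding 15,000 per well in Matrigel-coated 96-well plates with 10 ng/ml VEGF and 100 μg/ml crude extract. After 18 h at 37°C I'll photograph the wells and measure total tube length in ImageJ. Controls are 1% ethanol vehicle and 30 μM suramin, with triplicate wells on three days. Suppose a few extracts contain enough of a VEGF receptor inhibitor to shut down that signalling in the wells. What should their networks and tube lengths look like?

I expect the vehicle wells to form a connected polygonal mesh by 18 hours, with VEGF supporting migration, cell extension and survival. How much of that would receptor blockade remove? Matrigel itself promotes cord formation and carries other growth factors, so some network should remain. That limits the size of the effect, but is unlikely to erase it if the cells respond to the added VEGF. Wells without VEGF would show me roughly how much reduction to expect.

I also wonder about toxicity, since some crude extracts at 100 μg/ml will damage cells. To explain a shortened network, that damage would have to affect a substantial share of them within 18 hours. This is possible for individual extracts and merits a viability check on hits, but it concerns working backwards from an unknown hit. Here the inhibitor is assumed present, and added toxicity would only shorten the network further.

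So I expect those extracts to give sparser, broken networks, with short cords, fewer junctions and closed loops, and more isolated cells or clumps. Total tube length should fall below the 1% ethanol control, in the same direction as with suramin. The reduction will probably be partial and may be smaller than suramin's, since suramin blocks several growth factors.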